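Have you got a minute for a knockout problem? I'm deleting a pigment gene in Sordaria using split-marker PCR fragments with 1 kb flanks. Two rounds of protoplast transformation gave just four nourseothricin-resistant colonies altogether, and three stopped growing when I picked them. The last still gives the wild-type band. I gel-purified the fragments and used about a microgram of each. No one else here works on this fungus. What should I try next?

Your main problem looks like low transformation efficiency, which split markers compound by requiring recombination. Next time, transform one protoplast batch with your fragments, 5 to 10 µg of an intact nourseothricin resistance plasmid, and no DNA. Also plate protoplasts without selection.

Poor growth without selection implicates the protoplasts. Use younger mycelium, about two days old, shorten the digestion, and aim for 10 million per tube. If they regenerate but the plasmid fails, make fresh PEG and allow overnight recovery before overlaying. Sorbitol buffers normally work for Sordaria, but if the plasmid still fails, compare sorbitol, mannitol and sucrose in the transformation buffer and PEG solution by transformant count, since in some fungi a sugar can support regeneration yet give few transformants. About 50 µg/ml nourseothricin is usual, but check it against your wild type, since the three that stalled were probably escapes or transient transformants.

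If only the fragments fail, use 3 to 5 µg of each, column-purified if the PCR is clean to avoid gel losses and UV damage. Check that they overlap by roughly 400 to 500 bp.

Keep your survivor, because primary transformants are often heterokaryons and retain the wild-type band. Run PCR across both junctions with one primer outside each flank. If positive, let it self and test resistant single-ascospore isolates, looking for altered pigment. If negative, it is probably ectopic.

If you get plenty of colonies but only ectopic ones, request the S. macrospora ku70 deletion strain and use a full-length cassette. That strain is already nourseothricin resistant, so switch to hygromycin.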